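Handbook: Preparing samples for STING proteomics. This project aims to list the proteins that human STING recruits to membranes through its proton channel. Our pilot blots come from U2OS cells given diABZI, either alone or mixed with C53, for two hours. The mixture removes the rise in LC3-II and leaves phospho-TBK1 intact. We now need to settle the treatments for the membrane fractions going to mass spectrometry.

1. Replace the mixture. It can trap STING in pre-Golgi puncta that still activate TBK1, so your list would include proteins that merely require trafficking.
2. Stain STING, GM130 and LC3 every 30 minutes after diABZI to find peak Golgi overlap before LC3 puncta form, probably near 60 minutes.
3. Add C53 then, because established lipidation will not reverse. Harvest two hours after stimulation.
4. Confirm Golgi entry and exit by confocal imaging before submitting samples. Image the mixture too, since reports of trapping differ between labs.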